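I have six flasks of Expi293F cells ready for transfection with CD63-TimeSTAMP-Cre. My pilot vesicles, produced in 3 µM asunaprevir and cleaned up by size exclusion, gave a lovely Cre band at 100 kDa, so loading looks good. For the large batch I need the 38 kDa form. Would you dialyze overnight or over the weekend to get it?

I would skip dialysis and grow those flasks without asunaprevir. Washing and prolonged warming are unlikely to convert your 100 kDa band, because cleavage effectively ends once vesicles are isolated. Untreated cells still package Cre, probably because some sorting precedes cutting.

Collect at about 48 hours, purify, and freeze. Blot equal particle numbers against your pilot, looking for the stronger 38 kDa band. The evidence is limited, so check one aliquot after 24 hours at 37 °C. For higher yields, reclone with the DnaB mini-intein carrying C1A and S155D.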